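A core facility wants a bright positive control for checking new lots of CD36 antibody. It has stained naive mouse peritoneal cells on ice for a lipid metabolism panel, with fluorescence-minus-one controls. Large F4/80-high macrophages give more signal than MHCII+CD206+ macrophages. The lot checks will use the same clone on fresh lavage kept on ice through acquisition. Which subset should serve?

Use the F4/80-high cells. At saturation, fluorescence F equals background B plus a constant k times accessible receptor number N. Therefore N = (F − B)/k, and the subset with more corrected signal binds more antibody.

Extending this ranking to fatty acid uptake fails: MHCII-high cells increase N within 20 minutes at 37 °C, and the dimmer MHCII+CD206+ subset takes up more BODIPY C16, as CPT1A, mitochondrial potential and Cd36/Pparg transcripts predict. These checks, however, concern antibody binding to cells that stay cold. Subtract each subset's background and take the brighter one.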